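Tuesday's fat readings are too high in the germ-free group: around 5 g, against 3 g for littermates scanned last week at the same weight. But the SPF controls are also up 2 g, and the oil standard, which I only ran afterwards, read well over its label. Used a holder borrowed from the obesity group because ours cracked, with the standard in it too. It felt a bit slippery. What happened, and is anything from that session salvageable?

The borrowed holder was most likely coated in fat, probably greasy high-fat diet residue or leaked oil. The scanner counts any lipid in the measuring region, which would explain why both groups and the standard read high. Two grams is more than a faint film, though, so look for buildup in the end and around the plunger.

Before washing it, scan the holder empty on Tuesday's settings. Then scan the standard several times in that holder and in a clean one of the correct type. About 2 g of fat in the empty holder, disappearing after washing, confirms contamination. If the error survives cleaning but stays with that holder, suspect its material, size or positioning. If the standard reads high in both, check that it is at the specified temperature, then recalibrate and call the manufacturer if it still fails.

Tuesday's absolute fat values aren't reportable as they stand. Body weights are fine, but lean values need checking too. The difference between the groups' readings may survive if the offset was constant, so plot fat against scan order. Grease can rub off onto successive mice, which matters especially if you scanned one group first. If there's no trend and the standard's excess matches the empty holder's, you could subtract the offset for a clearly labelled exploratory analysis. Don't correct using last week's littermates, since that assumes the answer.

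The best fix is to rescan this week in a clean holder, once any grease is off their coats. Even then, the enlarged germ-free caecum can be variably misread as fat, so base your final germ-free versus SPF comparison on fat pads, dissected blind after someone else removes the caecum. If the mice have already been culled, use fat pad weights or carcass lipid extraction. Unless the germ-free mice were in sterile containment throughout, treat them as exposed, keep them apart from your clean stock and rescan promptly, before colonisation changes them.

Replace your holder, and start each session with an empty scan and the standard. Tell the obesity group too, as their readings may be affected.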